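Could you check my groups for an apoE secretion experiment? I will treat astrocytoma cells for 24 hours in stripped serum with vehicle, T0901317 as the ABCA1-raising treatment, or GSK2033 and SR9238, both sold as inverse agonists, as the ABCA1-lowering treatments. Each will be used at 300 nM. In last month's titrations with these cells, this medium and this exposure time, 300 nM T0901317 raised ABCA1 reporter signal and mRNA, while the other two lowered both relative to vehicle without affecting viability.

Go ahead with the groups as planned. Grouping LXR ligands goes wrong when a catalogue label or shared scaffold stands in for a measured direction, since a supposed inverse agonist such as BE1218 can partially activate an ABCA1 reporter. Your titrations already establish the direction of each compound in the intended cells, at the intended dose and time, so no further classification is needed. Run the four treatments in independent replicate cultures, normalise secreted apoE to cell protein, and compare each treatment with the vehicle from the same experiment.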